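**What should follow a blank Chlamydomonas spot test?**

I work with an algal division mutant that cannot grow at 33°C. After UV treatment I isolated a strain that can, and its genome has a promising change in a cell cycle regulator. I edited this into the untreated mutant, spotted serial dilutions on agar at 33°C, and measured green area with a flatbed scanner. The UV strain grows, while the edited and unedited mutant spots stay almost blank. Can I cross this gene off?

**Best answer:** You cannot rule it out yet. A scanner records a blank spot whether cells are far from dividing or almost able to. Your UV strain may clear that hurdle through the candidate plus other mutations, which your edited strain lacks. Easing the heat slightly can let the candidate's own contribution show.

Spot the unedited mutant at 32.5°C, 32°C and so on until faint growth appears. Then choose, in advance, every half degree from that point through 33°C. Put the unedited mutant, UV strain and independent edited clones on each plate. Keep cell numbers, lighting and incubation time equal, and measure the agar temperature, since lamps can warm it. Compare green area within each plate and show all temperatures, as the informative range may be just one step wide.

Better growth of the edited clones only on cooler plates indicates partial suppression. Check the edit's own cost in wild type, and repair it in the UV strain too. Cross the gene off only if repair leaves growth unchanged and the edit gives no benefit even where the mutant barely grows.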